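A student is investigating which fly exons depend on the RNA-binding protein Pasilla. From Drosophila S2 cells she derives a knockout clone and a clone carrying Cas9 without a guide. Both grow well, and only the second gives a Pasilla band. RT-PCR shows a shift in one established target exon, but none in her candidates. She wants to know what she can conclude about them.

Question 1. Does the responding exon show that her comparison could detect any target?

Answer. No. That exon may need only a trace of Pasilla. Selected clones can express far less of a protein than their parent, and exons requiring the full amount would then look alike in control and knockout.

Question 2. How much of an effect could she miss?

Answer. Let f(x) be included/(included + skipped) at protein level x. She wants f(parental) − f(0) but has measured f(control) − f(0). A control at one quarter of parental expression would show a quarter of a linear effect, and possibly none of a threshold effect.

Question 3. What should she do before concluding anything?

Answer. Above all, she should quantify Pasilla in several control clones against diluted parental S2 lysate on a single blot with a loading marker. The evidence for low expression comes from one cell line, so she cannot assume it here. She should then retest her candidates and several known targets in parental cells, parental-level controls and the knockout. If the known targets respond and the candidates stay flat, also after brief RNAi in parental cells, Pasilla probably has little influence on them under these conditions.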